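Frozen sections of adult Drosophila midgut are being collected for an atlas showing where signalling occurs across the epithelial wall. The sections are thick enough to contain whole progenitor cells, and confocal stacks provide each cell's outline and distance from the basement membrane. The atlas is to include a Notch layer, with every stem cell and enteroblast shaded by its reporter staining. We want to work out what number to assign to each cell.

The customary choice would be Su(H)GBE-lacZ intensity minus background, but this would shade weakly active stem cells as inactive. To see why, write a cell's mean intensity as I = B + S + R, where B is background, S is spillover and R is its own reporter signal.

For this reporter in stem cells, R is effectively zero. Subtracting B leaves spillover and noise, and longer exposure is unlikely to uncover anything else. We must therefore change R itself. E(spl)mβ-lacZ does so, generally producing a small signal in stem cells and a much larger one in enteroblasts.

Since both types now have R above zero, identity needs independent markers. Stain for Delta and DNA alongside β-galactosidase. Small Delta-positive cells are stem cells, and adjacent Delta-negative progenitors, ideally marked with esg-driven GFP, are enteroblasts.

Next, estimate B as the median of corresponding cells in identically processed reporter-free sections. Use pilot sections to choose settings that resolve stem cells from B, with an additional, lower, cross-calibrated exposure if enteroblasts saturate. Minimise S by measuring inside eroded three-dimensional masks. It follows that R ≈ cell mean − reporter-free median. Display this on a continuous scale beside the controls, because a threshold suited to enteroblasts would erase the small values.

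If R depends on Notch, removing Notch should send it towards zero. Express Notch RNAi in reporter flies using Dl-Gal4 or esg-Gal4 with temperature-sensitive Gal80, transferring adults from 18°C to 29°C for up to a week. Compare them with controls of equal temperature history and reporter dosage. Knockdown replaces bright enteroblasts with stem-like clusters and thus lowers S too, so also require signal in normal stem cells lacking bright neighbours.

Nothing here establishes that R is proportional to activity, and stable β-galactosidase sums past transcription. Support for the reporter is qualitative, so use these controls to verify that the weak signal survives your sectioning procedure.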